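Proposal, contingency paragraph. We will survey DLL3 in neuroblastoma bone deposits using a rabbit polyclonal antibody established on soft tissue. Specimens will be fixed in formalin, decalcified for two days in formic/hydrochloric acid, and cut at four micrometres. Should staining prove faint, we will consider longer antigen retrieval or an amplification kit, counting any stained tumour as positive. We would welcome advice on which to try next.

Review. I would try neither yet. Both carry an assay onto material treated far more harshly than that on which it was established, and both assume that the treatment only removes signal. Processing can also produce staining, and a more sensitive method may strengthen the false along with the true.

Your two days in acid are such a treatment. If they make negative tumour stain, your rescue will inflate the prevalence while appearing to have worked.

There is a precedent with the DLL3 clone SP347. This mixture, over 24–48 hours, weakens the genuine granular cytoplasmic signal and can make negative cells membrane-positive, by an unknown mechanism. For your antibody that is only a suspicion, so test it next. Put known negative, low and higher expressers through your full decalcification in replicate, beside matched material given only 24 hours in formalin. Have two readers score intensity and location. In an acceptable process, negatives should stay blank, low expressers remain visible, and the pattern and scores hold. Until then, keep membranous-only cases indeterminate and seek undecalcified tumour for them.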